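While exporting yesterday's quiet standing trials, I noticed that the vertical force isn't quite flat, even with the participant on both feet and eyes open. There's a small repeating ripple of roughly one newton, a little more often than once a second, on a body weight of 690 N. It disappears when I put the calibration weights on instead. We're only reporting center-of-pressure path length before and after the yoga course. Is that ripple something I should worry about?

No, that is almost certainly your participant's heartbeat. Each beat accelerates blood through the heart and aorta, and the body's recoil shows up in the vertical force. It is called the ballistocardiogram, and about one newton at a little over once a second is just what you would expect. Calibration weights have no pulse, so their flat trace fits too, and suggests that your plate is working well.

It won't matter for your comparison. Center of pressure is calculated by dividing the moments by the vertical force, and 1 N in 690 N is about 0.15%. With the feet near the middle of the plate, that is negligible. The heartbeat also makes a small contribution to sway itself, but that is a normal part of quiet standing, present both before and after the course.

If you'd like to confirm it, record someone standing for 30 seconds while they wear a pulse monitor. The number of repeating cycles should match the number of beats, although each beat may contain several small peaks. Don't try to notch it out, because real sway occupies the same frequencies.

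Path length is much more sensitive to high-frequency measurement noise, since every little jitter adds distance. Low-pass filter the center-of-pressure data, typically at 10 Hz with a fourth-order, zero-lag Butterworth filter, and keep the sampling rate, trial duration and foot position identical at both visits. Running your calibration weight recording through the same analysis will show roughly how much path comes from noise alone, provided the load is close to body weight.

Give people five minutes of seated rest beforehand, and avoid doing the final test straight after a yoga class, as fatigue and heavier breathing can increase sway. Yesterday's trials are fine to use, so carry on with the export.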